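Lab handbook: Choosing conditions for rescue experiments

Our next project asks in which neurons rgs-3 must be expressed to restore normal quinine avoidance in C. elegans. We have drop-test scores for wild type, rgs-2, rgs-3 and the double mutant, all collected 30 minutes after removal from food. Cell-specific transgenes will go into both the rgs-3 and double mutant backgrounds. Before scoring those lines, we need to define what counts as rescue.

1. Retest every parental strain at 10, 30, 45 and 60 minutes off food, using fresh worms with buffer, 1 mM and 10 mM quinine. Singles turn from defective to hypersensitive around 30 minutes, but doubles need 45–60, so our existing scores may point the wrong way.
2. Subtract wild type's responding fraction at each time and dose, because its avoidance declines too.
3. Plot the differences, extending any rising curve, before choosing testing times. Define rescue as movement toward time-matched wild type, since a working transgene could raise avoidance early and lower it later.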